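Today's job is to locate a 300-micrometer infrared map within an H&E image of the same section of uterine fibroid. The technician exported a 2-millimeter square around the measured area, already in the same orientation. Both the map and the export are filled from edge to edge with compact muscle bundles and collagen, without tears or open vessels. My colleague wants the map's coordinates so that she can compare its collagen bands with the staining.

The natural first move is to cluster both images and slide one across the other, keeping the position with the highest mutual information. Is there any reason not to?

That score goes astray when the search includes bare glass. It rewards any consistent pairing of labels, including a tissue cluster lying over empty slide, so a partly empty window can beat the true one. On a whole slide I would mark background in both images and penalize tissue paired with background.

Here, though, the map and the entire export are solid tissue. No candidate window contains glass. The fraction of pixels pairing tissue with background is zero everywhere, so the penalty would be zero too, and the ranking would be identical.

I will use ordinary mutual information. I will match the pixel sizes, run k-means with eight spectral and ten stain clusters, and score every offset that keeps the map inside the export. Before sending the coordinates, I will check that the muscle bundles line up and that different cluster counts give the same spot.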